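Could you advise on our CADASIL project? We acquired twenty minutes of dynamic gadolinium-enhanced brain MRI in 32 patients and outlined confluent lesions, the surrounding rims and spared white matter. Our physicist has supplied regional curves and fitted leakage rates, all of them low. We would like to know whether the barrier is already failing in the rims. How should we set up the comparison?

Estimate the rim's excess leakage twice, with and without plasma volume (vp) as a covariate, and show the answers together. A Patlak leakage rate (PS) blends permeability with vascular surface, so a rim with more surface could look leaky despite normal walls.

1. Ask your physicist for the Patlak slope and intercept, PS and vp, from each regional curve after excluding cerebrospinal fluid.
2. Summarise vp in all three tissues. Reports conflict on whether it rises or falls in lesions and rims, so let your scans settle the direction.
3. Graph PS against vp to confirm that the tissues overlap and follow similar straight lines.
4. Run `mmrm(PS ~ region + vp + us(region | id), data = d)` in R, then repeat without `vp`.
5. Give both sets of contrasts, their confidence intervals and the vp effect.

The unadjusted result describes leakage per volume of tissue. An excess remaining after adjustment supports higher permeability, though it is not proof. Should it disappear, do not declare the barrier intact. Diseased tissue can have fewer, broader vessels carrying more plasma for their surface, so controlling for vp may remove a true effect.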